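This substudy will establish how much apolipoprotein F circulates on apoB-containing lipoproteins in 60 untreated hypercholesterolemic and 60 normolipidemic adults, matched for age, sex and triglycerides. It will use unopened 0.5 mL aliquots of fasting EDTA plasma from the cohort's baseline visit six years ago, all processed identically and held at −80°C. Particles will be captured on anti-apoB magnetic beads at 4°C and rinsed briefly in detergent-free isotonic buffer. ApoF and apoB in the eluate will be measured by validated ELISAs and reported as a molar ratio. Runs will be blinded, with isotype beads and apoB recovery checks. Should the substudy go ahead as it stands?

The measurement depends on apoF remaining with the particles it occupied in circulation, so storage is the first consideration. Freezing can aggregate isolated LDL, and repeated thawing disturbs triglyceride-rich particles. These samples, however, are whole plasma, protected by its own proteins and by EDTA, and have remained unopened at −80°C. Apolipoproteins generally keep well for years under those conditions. Yet a protein can keep well without staying bound, and this assay needs it to have stayed bound for six years. Any detached apoF would be discarded with the supernatant while apoB recovery looked perfect. Matching the groups cannot restore a signal lost from both.

Reasoning shows only that this assumption is untested. What actually happens is suggested by a small amount of experimental evidence: apoF slowly dissociates from LDL at −80°C, unopened tubes included, and very little is left on it after years. It turns up as a new gel-filtration peak near 96 kDa, while the 470 kDa HDL-associated pool appears unchanged. A few freeze-thaw cycles do not reproduce this, so a quick freezing test would falsely reassure.

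The substudy should not go ahead as written, because it risks missing most of the apoF that circulated on LDL. Gel filtration should replace the beads, with the LDL and 96 kDa peaks summed and the HDL-associated peak excluded. A few archived and fresh samples should be compared first to confirm the extra peak, and the sums reported as estimates of the original binding.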